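How long must I wait before "nothing happened" means anything? I have been reading about poorly perfused pancreatic tumours in mice. Soon after an injection of Fenestra LC contrast, CT mainly shows blood vessels, yet a day later the tumours have bright patches. Why they retain the agent is unknown.

Then there is ACF, an enzyme that slides DNA's packaging spools along it. Given a spool with one faulty face, a little enzyme seems to centre it and stop. Over days the spool can carry on towards the far end, probably just equilibrating slowly. Both readings mislead because the observer finishes before the system does.

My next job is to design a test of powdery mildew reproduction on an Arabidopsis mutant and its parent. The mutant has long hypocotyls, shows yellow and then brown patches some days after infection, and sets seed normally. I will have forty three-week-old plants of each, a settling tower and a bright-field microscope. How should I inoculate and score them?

"Some days after" tells me that I have a lagging process too, whose effect I would underestimate by looking too soon. Tissue death is my counterpart to contrast accumulation and onward sliding, and the customary five-day count of isolated colonies is my early scan. Dead tissue probably restricts the mildew, so that count could lead me to call a resistant mutant susceptible.

The tumours would teach me only to wait. I also need a fact about mildew: resistance linked to late necrosis can depend on inoculum density, and heavy doses can advance lesions by about three days. The evidence is from one mutant, with dose and timing not cleanly separated.

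So I'll apply about 100 conidia/mm², verified on agar-coated coverslips. On day seven, provided lesions are about three days old, I'll stain leaves from ten plants per genotype and count conidiophores per mm² in five random fields each. Other plants will get 1 conidium/mm² for the five-day, per-colony comparison.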